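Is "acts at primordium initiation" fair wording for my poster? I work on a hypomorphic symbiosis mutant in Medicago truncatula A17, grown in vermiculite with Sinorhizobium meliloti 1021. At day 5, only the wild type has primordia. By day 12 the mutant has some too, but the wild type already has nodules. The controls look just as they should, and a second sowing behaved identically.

Counts like these arise from plant and bacterium together. Strain 1021 suits A17 rather poorly and can exaggerate a hypomorph's early delay, hiding later defects even when controls run on time. Evidence is limited, so test your line. Inoculate both genotypes in parallel with 1021 or highly compatible S. medicae WSM419 at equal density. Count primordia, white nodules and pink nodules around days 4, 10 and 18, and assign a stage from defects common to both strains. Until then, write "primordia were delayed with the suboptimal strain 1021."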